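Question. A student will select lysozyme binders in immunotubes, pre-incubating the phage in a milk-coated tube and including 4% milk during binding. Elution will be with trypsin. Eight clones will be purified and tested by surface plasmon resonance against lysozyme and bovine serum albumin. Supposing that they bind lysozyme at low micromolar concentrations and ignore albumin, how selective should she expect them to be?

Model answer. Her only measured control is unrelated to the target, while a related protein in the blocker is left to depletion alone. Unrelated controls reveal stickiness but miss shared epitopes, and depletion with a mixture can miss them too. Masking within the mixture is one possible, unproven reason.

The untested relative is milk's α-lactalbumin, which has the lysozyme fold. Her clones might prefer lysozyme strongly or not at all, and her panel would make both kinds look equally selective.

Selection in milk does not guarantee that α-lactalbumin binders are gone, so she must measure this, above all if milk-only wells give high phage ELISA signals. She should immobilise purified bovine α-lactalbumin as she does lysozyme, inject each clone and the parent scaffold in twofold steps from about 0.08 to 10 µM, and fit with one model. Selectivity is then Kd(α-lactalbumin)/Kd(lysozyme), with one meaning no discrimination.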